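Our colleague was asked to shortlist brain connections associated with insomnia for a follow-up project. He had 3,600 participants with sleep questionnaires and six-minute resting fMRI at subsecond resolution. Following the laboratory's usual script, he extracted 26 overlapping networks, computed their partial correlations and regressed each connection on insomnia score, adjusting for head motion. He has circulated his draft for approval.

The shortlist should wait until the connections have been re-estimated. With only 26 modes, one time course probably stands in for several different processes. The resulting false edges vary among participants and could obscure or imitate an insomnia association.

He should rerun the cohort through stochastic PROFUMO with 100 and 150 modes. This leaves the major networks in place while overlapping modes pick up their subcomponents. Even six-minute scans then tend to give sparser matrices with far greater resemblance between people.

He must tally usable group and individual modes before trusting either run. Classic PROFUMO sometimes empties all but about 40, and a version change may not suffice. Even smoothing of around 5 mm FWHM and dropping subject-level SVD should help.

Keeping both broad and added modes, he should compute partial correlations with a Tikhonov penalty of 0.01 and apply atanh. Cross-validated prediction of a trait outside the sleep analysis should select the fit. Because the prior's contribution to resemblance is unknown, he should check that split halves identify participants without it. He can then repeat the insomnia regressions.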